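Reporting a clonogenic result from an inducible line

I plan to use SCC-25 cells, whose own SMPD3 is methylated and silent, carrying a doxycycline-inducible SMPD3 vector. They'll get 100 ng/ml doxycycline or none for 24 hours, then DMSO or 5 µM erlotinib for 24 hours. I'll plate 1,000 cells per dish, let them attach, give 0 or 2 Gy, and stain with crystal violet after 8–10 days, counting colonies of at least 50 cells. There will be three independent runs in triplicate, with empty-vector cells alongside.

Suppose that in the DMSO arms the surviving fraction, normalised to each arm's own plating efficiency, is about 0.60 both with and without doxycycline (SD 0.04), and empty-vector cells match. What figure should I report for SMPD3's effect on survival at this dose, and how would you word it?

The obvious reading is no detectable effect: a survival ratio of 0.60/0.60, or 1.0. If 0.04 is the SD between your three runs, the difference is zero with a rough 95% interval of ±0.09.

That could mislead if irradiation switched on the controls' own SMPD3, erasing the contrast. However, the silent gene would have to become active in most cells, strongly enough to match the effect of the induced vector, and soon enough to influence their fate. Promoter methylation is stable, and substantial reactivation usually takes sustained demethylation over several divisions. A single 2 Gy dose is very unlikely to do that.

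The plain reading holds, and I would write: "Doxycycline induction of SMPD3 before irradiation did not detectably alter clonogenic survival of DMSO-treated SCC-25 cells at 2 Gy (surviving fraction 0.60 ± 0.04 with and without doxycycline, mean ± SD, three independent experiments; ratio 1.0, approximate 95% CI 0.85–1.15). Empty-vector cells behaved similarly."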